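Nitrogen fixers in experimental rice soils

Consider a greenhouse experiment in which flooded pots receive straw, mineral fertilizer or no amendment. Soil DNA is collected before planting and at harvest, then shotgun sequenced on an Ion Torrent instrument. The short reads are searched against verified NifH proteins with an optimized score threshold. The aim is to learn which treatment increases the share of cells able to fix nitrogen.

Verifying a reference does not verify the fragments that match it. Even with optimized thresholds, a standard marker can appear around ten times as abundant as an obligate partner and move in the opposite direction. Matches from other proteins are the suspected cause, and they matter most when carriers are rare. Whether nifH is affected must be established from the pots themselves.

Select three required genes, here nifH, nifD and nifK, and confirm their co-occurrence and copy numbers in reference genomes. Search each separately and calculate:

Prevalence = (hits ÷ gene length ÷ mean copies per carrier) ÷ mean(hits ÷ gene length for several universal single-copy genes).

Three conditions should then hold. Partner ratios within a pot should be near one, allowing for counting error and scatter among the single-copy genes. Best hits should come from the same lineages. All three genes should respond alike to treatment.

If a condition fails, recalculate using only lineages supported by every subunit. Where disagreement persists, present every estimate and tentatively favor the lower, taxonomically plausible ones, remembering that sparse references can cause undercounting. Agreement establishes genetic potential only.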